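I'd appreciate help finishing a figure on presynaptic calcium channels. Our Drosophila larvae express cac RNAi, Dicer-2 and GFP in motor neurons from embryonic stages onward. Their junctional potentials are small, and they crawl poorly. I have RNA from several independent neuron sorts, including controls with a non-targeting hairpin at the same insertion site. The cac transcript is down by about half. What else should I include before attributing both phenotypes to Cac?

Measure Rbp, unc-13, Rim and stj with the same priority as cac. Sustained active-zone knockdown can deplete a partner almost as effectively as direct targeting, which target and off-target checks will miss. Rbp RNAi can halve unc-13 message, while cac RNAi can lower Rbp. These relationships are asymmetric and rest on limited evidence, so test each one.

For the crawling phenotype, add Shaker, Shab, Hk, qvr and SKIP, with para as a check for general decline. Confirm that GFP and Dicer-2 expression are each comparable between genotypes.

Raise each assay's amplification factor to the power (control Ct − knockdown Ct), then divide by the geometric mean of the corresponding αTub84B and EF1α values, provided both are stable. Collect enough sorts to detect a 30–50% loss. A partner counts as intact only when its confidence interval excludes a meaningful reduction.

Follow up losses by summing antibody signal within Brp-marked active zones, and label the figure as a combined perturbation. An independent cac hairpin tests specificity, while restoring the depleted partner tests its part in the phenotypes.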